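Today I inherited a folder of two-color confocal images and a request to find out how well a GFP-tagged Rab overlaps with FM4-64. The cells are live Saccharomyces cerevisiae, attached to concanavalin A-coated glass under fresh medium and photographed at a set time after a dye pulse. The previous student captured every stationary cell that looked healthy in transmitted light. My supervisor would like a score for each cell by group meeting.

Do I need another selection step? With immobilized Tetrahymena I would, because apparent multivesicular phagosomes can gather FM4-64 as the mount ages, and affected cells should be screened out. But these are budding yeast, which have walls and do not phagocytose. That source of misleading signal is absent, and stained vacuole membranes are a normal destination for the dye. I will use the cells as collected, threshold the two colors independently, and divide each color's summed intensity in the common pixels by its total within its own mask.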